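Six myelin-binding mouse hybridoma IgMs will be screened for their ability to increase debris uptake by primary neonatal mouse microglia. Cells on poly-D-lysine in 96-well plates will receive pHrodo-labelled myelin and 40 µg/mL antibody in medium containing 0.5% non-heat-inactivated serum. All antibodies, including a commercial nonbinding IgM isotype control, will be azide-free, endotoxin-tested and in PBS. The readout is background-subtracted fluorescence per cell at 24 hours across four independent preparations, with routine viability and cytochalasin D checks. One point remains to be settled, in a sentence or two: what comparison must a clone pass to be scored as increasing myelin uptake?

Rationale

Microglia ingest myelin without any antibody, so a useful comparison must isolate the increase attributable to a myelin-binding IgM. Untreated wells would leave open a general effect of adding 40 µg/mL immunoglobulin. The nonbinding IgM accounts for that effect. But must a general effect of IgM be upward, or the same for every IgM? Nothing stated guarantees either. Using azide-free, endotoxin-tested antibodies in PBS removes familiar confounders without showing that the control protein is inert over 24 hours. If it lowered uptake by, say, 30%, a clone that did nothing would appear to raise uptake about 1.4-fold. Viability could be normal, cytochalasin D would still abolish the signal, and all four preparations could repeat the error. Whether this control suppresses uptake cannot be told in advance, but wells containing cells, myelin and PBS in place of antibody would reveal it, so they belong on every plate.

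A clone is scored as increasing uptake only when its fluorescence per cell significantly exceeds that of these vehicle wells, paired by preparation and corrected for six comparisons. The increase is called specific to the clone only if it also exceeds the isotype, whose own ratio to vehicle is reported alongside.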